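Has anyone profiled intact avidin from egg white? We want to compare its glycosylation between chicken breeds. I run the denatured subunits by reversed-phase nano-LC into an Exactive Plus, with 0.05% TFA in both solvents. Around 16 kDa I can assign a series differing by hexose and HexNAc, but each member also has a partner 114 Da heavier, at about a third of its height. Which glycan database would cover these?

A repeated 114 Da step in a TFA mobile phase points to bound TFA, which weighs 113.993 Da. A bigger database would only invite false assignments. Confirm that the satellites fall at n × 113.993/z above each parent, with z the charge and n from 1 to 3.

Then reacquire using All Ion Fragmentation at 10 eV, the minimum. This uses the collision cell and should shrink the partners to a few percent. Don't count on in-source CID, which on your instrument can leave them just as tall even at its 100 V limit.

For nearly adduct-free spectra, combine the cell with solvents containing only 0.05% difluoroacetic acid as the modifier. Expect earlier elution and somewhat poorer separation. Keeping even half the TFA keeps the problem.

I can't promise that avidin behaves identically, as the evidence covers little ground. Compare satellite-to-parent ratios for a strong, a middling and a faint glycoform over three injections, and check that activation creates no new sugar losses. Compare breeds using only clean, reproducible isotope patterns.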